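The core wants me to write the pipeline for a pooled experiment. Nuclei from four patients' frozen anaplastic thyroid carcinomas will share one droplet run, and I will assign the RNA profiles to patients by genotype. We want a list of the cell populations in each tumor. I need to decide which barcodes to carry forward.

A rushed analysis could report that one patient contributed few nuclei and hardly any cancer. High-mitochondrial nuclei dominate some anaplastic thyroid tumors and include likely malignant ones, so the default 5% cutoff could strip out most of that patient's share of the pool. I'll admit barcodes with up to 50% mitochondrial UMIs, a setting that retains this population but has yet to be weighed against stricter ones. After subclustering it, I'll reject only barcodes with few genes, little intronic signal and no lineage across several markers. Then I'll tally each patient's populations.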